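A sample that has not been stabilised continues to change, and a late observation describes what it has become.

Consider a DNA copying reaction cooled so that an enzyme can destroy leftover single-stranded primers. At the lower temperature the primers pair, and the surviving polymerase extends them. The resulting duplexes resist a treatment that would have removed the original primers.

Plant roots offer the reverse view, in which the starting form goes missing. Medicago root enzymes cut an applied chitin signal into weaker pieces within minutes, making the cells look less sensitive than they are. Each result partly records the time allowed for conversion.

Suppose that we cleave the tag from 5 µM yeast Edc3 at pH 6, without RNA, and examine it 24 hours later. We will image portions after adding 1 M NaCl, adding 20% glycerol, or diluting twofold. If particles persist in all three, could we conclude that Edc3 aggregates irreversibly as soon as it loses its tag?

We could not. Fresh droplets correspond to the unextended primers or intact signal, and day-old particles to their products. Edc3 condensates grow less soluble with age, probably through internal rearrangement, so the test understates how reversible they were at first. With no enzyme to remove or inhibit, the control here is an earlier sample.

The treatments are also uninformative, for reasons specific to the protein. Even young Edc3 condensates resist salt and glycerol, and 2.5 µM is well above the submicromolar level at which they form. Arginine dissolves them, although more is required at 24 hours than at one.

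Repeat the cleavage at pH 7.5, and challenge portions at both ages with 0, 50, 100, 250, 500 and 750 mM pH-adjusted arginine. Image, spin and measure soluble protein. For preparative work, add the lowest effective dose within the first hour.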